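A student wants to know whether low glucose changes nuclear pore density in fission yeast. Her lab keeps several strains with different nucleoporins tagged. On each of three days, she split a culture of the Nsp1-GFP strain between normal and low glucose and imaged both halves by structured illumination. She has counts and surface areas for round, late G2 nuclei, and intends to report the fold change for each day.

Write observed density as approximately D = m × e × p, where p is true density, m is the marker's detection factor, and e is the experiment's effect. With different tagged nucleoporins, a ratio retains m₁/m₂, which brightness and subcomplex cannot predict, so each marker needs its own baseline.

Here both halves carry Nsp1-GFP and share a session. Both factors cancel, leaving D(low)/D(normal) ≈ p(low)/p(normal). Her intended calculation therefore holds. She should divide each low-glucose density by that day's normal-glucose mean and summarize the ratios across days.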